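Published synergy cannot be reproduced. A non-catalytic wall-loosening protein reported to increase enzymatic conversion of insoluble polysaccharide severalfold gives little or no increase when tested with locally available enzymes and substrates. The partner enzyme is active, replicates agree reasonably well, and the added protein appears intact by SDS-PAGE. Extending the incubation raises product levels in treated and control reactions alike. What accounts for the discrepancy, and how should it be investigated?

Most likely, the published effect depends on conditions that yours do not match. Severalfold gains usually come from very low enzyme loadings and low conversion, where a little extra sugar makes a large ratio. Check the published absolute yields, then consider these causes in order:

1. Your enzyme loading or composition leaves little room for help. Modern cocktails already contain accessory activities. Match the published control conversion, and try the original enzyme or a simple purified one.
2. Your substrate has a different limitation. Crystallinity, drying history, hemicellulose and lignin all affect what loosening can achieve. Obtain the published substrate and copy its preparation.
3. Your conditions suit the enzyme but not the synergy. Match pH, ionic strength, temperature, agitation and order of addition. Enhancement can fade at an enzyme's own pH optimum, even within the loosening protein's active range, though this may not apply to your pair.
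4. The published effect was largely nonspecific. Added protein can protect dilute enzyme from adsorption and inactivation, a benefit lost if your preparation already contains stabilisers. Compare it with BSA.
5. Your protein is intact but inactive. SDS-PAGE does not establish correct folding, so try a fresh batch or the authors' material.

Start with one experiment in the published buffer, using the closest available substrate. Test your present enzyme dose, one tenth and one hundredth, each alone, with loosening protein and with an equal mass of BSA. Use the published protein dose, or try 1 and 10 mg per gram of substrate. Run triplicates, sample at 2, 6 and 24 hours, and include substrate blanks with and without loosening protein. For reducing sugars, PAHBAH suits these low yields better than DNS.

A boost that appears only on dilution points to loading, and one matched by BSA points to nonspecific protection. If neither appears, repeat at your enzyme's pH optimum and about one unit either side, comparing absolute gains as well as ratios. Failing that, exchange protein, enzyme and substrate with the authors and substitute one at a time, or test loosening directly by wall extension or filter paper weakening. If demonstrably active protein still fails with your materials across that pH range, accept that the benefit does not transfer. Longer incubations are unlikely to recover it.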